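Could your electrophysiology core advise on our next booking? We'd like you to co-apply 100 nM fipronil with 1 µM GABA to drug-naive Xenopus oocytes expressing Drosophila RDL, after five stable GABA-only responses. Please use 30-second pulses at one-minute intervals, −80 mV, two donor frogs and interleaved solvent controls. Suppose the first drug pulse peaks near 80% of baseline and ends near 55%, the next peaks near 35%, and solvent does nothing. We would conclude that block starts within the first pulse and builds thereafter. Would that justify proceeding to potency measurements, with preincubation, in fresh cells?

Expressing a current as a percentage of baseline works when the response would have stayed the same without the drug and when like points in the pulse are compared. The fall from 80% to 55% is the weakest part of your evidence on that score, because RDL can desensitize during 30 seconds of GABA, and sustained chloride flux at −80 mV can reduce the driving force. That sag alone would not tell you how much block had developed.

Your conclusion does not depend on it, though. The first drug peak is already 20% below five stable responses, and the next is 65% below, comparing peak with peak. If incomplete recovery from desensitization, chloride shifts or rundown caused that, the same pulse schedule should erode the baseline responses or the interleaved solvent controls. Those stay steady, which also clears the vehicle. Drug-naive cells exclude block left from an earlier exposure, and two donors make a peculiar batch unlikely. Inhibition therefore begins during the first application and is greater by the second.

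The other convention at stake is reading potency from a brief co-application, which suits antagonists that equilibrate before the current peaks. Your numbers would show that fipronil does not do so here, so a curve built from first peaks would understate its potency. Preincubation is a sensible response to that slow onset, and fresh cells avoid the difficulty of washing out a lipophilic, slowly reversing blocker.

These recordings would not distinguish block that grows with elapsed time from block helped along by channel opening. But you are claiming only that it builds, which holds either way, and potency under a defined preincubation and pulse protocol is meaningful with either mechanism. A separate experiment to distinguish them would not change the next booking. Substantial inhibition at 100 nM also gives you a useful anchor for the concentration range.

On those results, your reading would be justified, and we would go ahead with the potency measurements in fresh, preincubated oocytes.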